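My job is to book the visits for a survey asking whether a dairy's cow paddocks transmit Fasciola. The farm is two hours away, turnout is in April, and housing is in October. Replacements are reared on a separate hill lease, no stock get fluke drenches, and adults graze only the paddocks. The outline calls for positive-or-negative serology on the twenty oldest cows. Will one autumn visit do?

One visit gives me a state, and the question concerns an event. If the state can endure for years, seeing it once says little about when it began. These cows could be positive in October because of the hill lease, and I'd report adult transmission where there was none.

More cows wouldn't help. Without treatment, a large share can apparently stay positive for years after heifer infection, probably because a few flukes live on.

I'll book three visits. In March I'll get numerical antibody levels from second-season heifers, first-lactation cows and the oldest cows, plus cow faeces. Levels tapering with age and few eggs would point to old infection. In October I'll rebleed the cows that were negative, since conversion is what would implicate the paddocks. In January I'll collect their faeces, as coproantigen takes six to eight weeks to appear and eggs longer.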